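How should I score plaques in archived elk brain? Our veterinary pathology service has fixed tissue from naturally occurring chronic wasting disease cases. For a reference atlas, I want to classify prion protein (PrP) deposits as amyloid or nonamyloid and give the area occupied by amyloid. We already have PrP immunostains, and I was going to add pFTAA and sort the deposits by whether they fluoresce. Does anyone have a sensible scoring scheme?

Check pFTAA against thioflavin S in your own tissue before letting it classify anything. A deposit that stays dark with pFTAA may still be amyloid. In the cerebellum of people with the F198S prion mutation, the dye can miss thioflavin-positive cores while marking a fringe that is probably amyloid-β, even though it labels plaques in another human variant. That evidence is sparse and does not tell us what elk plaques will do.

For each atlas region, cut four adjacent sections for pFTAA, thioflavin S, a mid-region PrP antibody and an amyloid-β antibody, choosing antibodies that recognise the elk proteins. Reserve formic acid retrieval for the immunostains. Add tissue that reliably takes up pFTAA so you can recognise a failed run.

Mark the thioflavin-positive, PrP-positive cores first, then give each separate pFTAA scores for centre and fringe. If the centres label, go ahead with pFTAA. If they do not, classify and measure with thioflavin S. Either way, check every animal for amyloid-β, leave out any positive fringes, and quote confirmed core area as a percentage of the tissue examined.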